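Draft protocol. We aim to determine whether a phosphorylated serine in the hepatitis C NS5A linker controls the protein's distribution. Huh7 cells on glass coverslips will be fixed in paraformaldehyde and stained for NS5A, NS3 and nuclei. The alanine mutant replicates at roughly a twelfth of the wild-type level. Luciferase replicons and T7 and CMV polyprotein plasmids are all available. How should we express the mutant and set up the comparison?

Comments. One alteration here has two possible routes to the readout: directly, or by weakening the whole system. A comparison with the healthy system can't tell them apart. Shutting the system down equalises the samples, but in circumstances where the parts may behave differently.

Thus a replicon compared only with wild type could make poor replication look like a positioning defect. A plasmid alone could mislead too, since some NS5A mutants cluster under T7 expression but not in replicons, and T7 and CMV reports disagree about S225A for no established reason. Results aren't consistent between laboratories, so check how your own constructs behave.

1. Use replicons, and select two domain II mutants that are also down about twelvefold.
2. At the imaging time, divide luciferase by its four-hour value and express that relative to wild type. Confirm that viral protein is similarly reduced.
3. At 72 to 96 hours, image these beside wild type, the alanine mutant, a phosphomimetic and a polymerase-dead control.
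4. In randomly chosen positive cells, measure each punctum's shortest distance to the nuclear outline. Summarise per cell, and repeat independently.
5. Treat any plasmid result as complementary. Call the redistribution specific only if it appears during replication while the domain II mutants resemble wild type.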